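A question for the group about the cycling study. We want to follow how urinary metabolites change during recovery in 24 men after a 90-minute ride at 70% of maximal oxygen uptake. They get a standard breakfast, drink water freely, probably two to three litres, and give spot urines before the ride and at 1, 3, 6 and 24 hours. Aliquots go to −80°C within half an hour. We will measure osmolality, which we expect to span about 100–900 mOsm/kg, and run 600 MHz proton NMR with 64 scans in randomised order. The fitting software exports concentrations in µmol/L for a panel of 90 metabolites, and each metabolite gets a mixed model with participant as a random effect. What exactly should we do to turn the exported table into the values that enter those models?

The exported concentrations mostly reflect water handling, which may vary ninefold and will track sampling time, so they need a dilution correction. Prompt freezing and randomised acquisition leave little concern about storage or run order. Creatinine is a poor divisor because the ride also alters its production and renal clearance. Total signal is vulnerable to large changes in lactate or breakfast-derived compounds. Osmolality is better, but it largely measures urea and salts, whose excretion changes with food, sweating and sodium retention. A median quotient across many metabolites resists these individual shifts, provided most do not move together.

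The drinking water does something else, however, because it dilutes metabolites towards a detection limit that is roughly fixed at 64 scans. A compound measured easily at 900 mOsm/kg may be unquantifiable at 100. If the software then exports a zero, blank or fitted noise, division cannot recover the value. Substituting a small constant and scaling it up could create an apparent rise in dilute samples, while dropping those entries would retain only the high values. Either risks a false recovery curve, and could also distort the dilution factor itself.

What makes the substituted constant harmful is that it fails to dilute, and clearing a detection limit does not prove that a measured signal behaves any better. A steady background under a peak, for example, would appear to rise fourfold after correction if osmolality fell from 800 to 200 mOsm/kg. The median quotient and osmolality would both produce that rise, so their agreement would be no reassurance. Which signals behave this way, if any, has to be read from the raw data.

The table should therefore be screened before it is divided. Check the fits in the most dilute urines, count unquantifiable values at each time, and restrict each metabolite to comparisons in which it is reliably measured. Regress log raw concentration on log osmolality, allowing for sampling time so that a real response does not hide the relationship. A slope near one supports division. A narrow concentration range with a slope near zero means the metabolite should be analysed separately without it, judging borderline cases by the slope's uncertainty.

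Calculate the median quotient against pre-ride values from well-measured metabolites that pass. Divide only the passing metabolites by it and model their logarithms, with occasional nondetects left-censored at the corrected limit. The results describe relative composition rather than excretion rates.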